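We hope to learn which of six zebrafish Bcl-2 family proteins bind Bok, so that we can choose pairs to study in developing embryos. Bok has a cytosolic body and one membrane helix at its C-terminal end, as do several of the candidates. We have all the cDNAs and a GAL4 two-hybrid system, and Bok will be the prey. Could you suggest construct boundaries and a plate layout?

Most people would begin by cutting off every helix to help the fusions reach the nucleus. That could cost you partners. The tail-anchored lettuce protein LsNAC069 gives selective GAL4 signals while intact and loses them without its anchor region, which probably supplies a binding site or brings partners together at a membrane. Bok might need its tail too.

Make full-length Bok your main prey, with the activation domain at the N-terminus and the native stop codon. Make a second prey ending just before the helix. Keep the six baits full length and N-terminally fused.

Test each bait against both preys on histidine and adenine selection, with empty-vector and unrelated-protein controls, and blot for expression. If the deletion is expressed but only intact Bok gives growth, that signal requires the anchor region. If both fail, try an anchorless bait or split-ubiquitin. Confirm positives in fish cells by co-localization and reciprocal co-immunoprecipitation, using N-terminal tags and an anchorless control.

Clone intact Bok first, and keep all six candidates until they have been tested against it.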